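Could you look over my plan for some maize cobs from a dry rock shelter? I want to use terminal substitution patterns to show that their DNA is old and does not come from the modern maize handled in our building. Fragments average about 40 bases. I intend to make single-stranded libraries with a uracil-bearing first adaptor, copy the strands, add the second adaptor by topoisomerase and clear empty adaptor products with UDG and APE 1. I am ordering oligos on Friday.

Order the first adaptor with a dSpacer, a stable abasic analogue, in place of the uracil near its 5′ end, and drop both enzymes. It should be short, 5′-phosphorylated and HPLC-purified.

UDG would also attack the deaminated cytosines in your cob DNA. Copying first is no guarantee of safety, because topoisomerase joins the second adaptor to the original strand, and the copy is finished only after digestion. You could lose the 3′ C-to-T rise while 5′ damage, yield and mapping rate all look healthy.

Ligate the new adaptor, copy with Taq, attach the second adaptor and purify. Give the PCR mix five minutes at 72°C before denaturation to fill the nick, then amplify with a uracil-tolerant polymerase.

The dSpacer suppresses dimers less well than digestion when DNA is very scarce, so find your lower limit with an input dilution series. Include a blank to confirm suppression without APE 1. Then sequence shallowly and look for rising C-to-T at each end. Evidence for the signal loss is limited, but treated and untreated aliquots of one cob extract would test it.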